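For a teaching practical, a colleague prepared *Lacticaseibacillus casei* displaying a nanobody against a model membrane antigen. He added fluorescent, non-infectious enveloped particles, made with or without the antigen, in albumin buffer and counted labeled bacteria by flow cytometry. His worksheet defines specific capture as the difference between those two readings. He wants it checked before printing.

The worksheet may underestimate capture. Antigen-free particles can be the stickier kind, probably because their producer-cell glycoproteins bind bacterial lectins, which albumin leaves unblocked. Unless the nanobody recognizes mannose, he should include 50 mM methyl-α-D-mannopyranoside during binding and test both particle types on display and empty-vector cells. Students should then subtract empty-vector from display signal for antigen-bearing particles. This competitor is unproven in his system, so he should first compare tubes with and without it, looking for severalfold lower antigen-free binding and steady capture. His strain may need another sugar.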